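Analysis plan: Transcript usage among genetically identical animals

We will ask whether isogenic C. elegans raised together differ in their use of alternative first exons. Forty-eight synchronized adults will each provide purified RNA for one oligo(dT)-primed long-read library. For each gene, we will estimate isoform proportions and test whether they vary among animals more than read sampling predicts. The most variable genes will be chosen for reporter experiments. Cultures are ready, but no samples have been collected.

The variance estimates depend on intact RNA, so we will bead-mill every animal without predigestion. Conventional detergent and proteinase K incubation can fragment RNA at normal yield, even if milling and purification follow. Oligo(dT) priming then loses 5′ ends, and unequal damage could be scored as individual differences in first-exon use.

Each washed worm will enter 350 µL of RLT with 1% beta-mercaptoethanol and a 5 mm RNase-free steel bead. Room-temperature milling will begin immediately, in two 2-minute runs at 20–30 Hz with the rack reversed between runs. After a 3-minute full-speed spin, supernatants will receive an equal volume of 70% ethanol and undergo RNeasy purification.

We will fix the settings once three pilot pools of about 30 worms give adequate fluorometric yield and RNA Quality Numbers of at least 8. A control pool will accompany the individuals. Because pooled integrity is only indirect evidence for single animals, we will examine each cDNA size profile and gene-body coverage curve before modeling. Variation that tracks 3′ bias will not qualify a gene for follow-up.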